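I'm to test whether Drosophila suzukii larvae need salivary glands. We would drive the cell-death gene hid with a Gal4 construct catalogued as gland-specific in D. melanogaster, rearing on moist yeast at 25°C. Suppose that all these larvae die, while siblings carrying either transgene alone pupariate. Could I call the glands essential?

The obvious worry is a leaky hid transgene, but healthy hid-only siblings would dispose of that.

What remains is that one identifier, vetted elsewhere, defines my target. Unexamined populations can share it. In mice, resident Staphylococcus aureus can match an introduced strain on routine typing and be counted as that strain. Similarly, I could be blaming gland loss for the destruction of another organ.

For suzukii that's only a suspicion, but I couldn't claim necessity. In melanogaster, AB1, C147, T155 and 34B leave no survivors with hid, probably by hitting vital tissues, whereas GawB-derived hsp70-Gal4 without heat shock gives glandless larvae that pupariate.

I'll survey GFP expression in all three instars, for our driver and that one. With a line that marks only glands, I'll repeat the ablation at 25°C, never reaching 30°C, on fresh, moist yeast paste, and look for glandless survivors.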